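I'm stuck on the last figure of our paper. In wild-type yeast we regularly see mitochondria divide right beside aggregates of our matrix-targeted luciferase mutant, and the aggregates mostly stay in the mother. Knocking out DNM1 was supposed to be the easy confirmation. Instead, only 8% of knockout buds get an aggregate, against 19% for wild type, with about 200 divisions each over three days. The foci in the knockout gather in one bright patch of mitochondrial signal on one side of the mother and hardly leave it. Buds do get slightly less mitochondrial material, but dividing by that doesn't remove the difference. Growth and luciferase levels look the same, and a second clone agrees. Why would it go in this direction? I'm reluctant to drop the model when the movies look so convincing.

My best bet is that the knockout traps aggregates by a different route, so your model may still hold. Without Dnm1, continued fusion turns mitochondria into an interconnected net that often collapses to one side of the cell, which matches your bright patch. A tubule can still supply the bud while the aggregates stay behind in the net. Dividing by inherited mitochondrial mass can't correct for that, because it assumes that aggregates are spread evenly.

The strain for your figure is dnm1Δ fzo1Δ, which lacks fission but stays tubular. Delete FZO1 in your existing knockout, since losing fusion first costs mitochondrial DNA, and check shape and growth on glycerol. Induce for about 90 minutes, if your reporter allows, and follow the foci for at least another 90. Slower clustering and leakage above wild type would support your model, while good retention of well-dispersed foci would count against it. Adding dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, probes residual clustering through the matrix, although Mgm1 also shapes cristae. Since both strains also lack fusion, they can't isolate fission. The fallback is acute Dnm1 depletion with a degron, imaging before the net forms.

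Coalescence may contribute to your result too, since fewer foci give fewer chances to escape. For illustration, three foci with an independent 7% chance each would reach about 20% of buds, and a single focus only 7%. The remaining possibility is that fission beside aggregates isn't what retains them, and that size or tethering does the work in both strains.

Meanwhile, use the movies you have. Count foci per mother, measure their mobility and distance from the neck, and compare transmission between matched cells. If matching focus number removes the gap, coalescence is enough to explain it. If foci in the patch stay put while those outside it escape, trapping is the better explanation. In wild type, also ask whether fission occurs beside aggregates more often than at random positions along the tubules, and whether those aggregates are then retained more often. That tests your model directly.

I'd put the 8% versus 19% in the paper as a morphology control beside the double mutant, showing each day separately. Unless these tests support more, say that fission occurs beside aggregates and that net formation confounds the single knockout.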